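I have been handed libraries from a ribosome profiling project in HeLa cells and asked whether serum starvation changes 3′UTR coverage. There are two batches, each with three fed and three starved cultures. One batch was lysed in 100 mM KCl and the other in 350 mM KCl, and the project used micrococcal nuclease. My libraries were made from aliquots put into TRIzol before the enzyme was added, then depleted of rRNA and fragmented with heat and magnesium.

The natural first move is to count 3′UTR and coding reads for each gene and compare fed with starved cultures, allowing for batch. Do the two buffers call for anything more?

They would if I had footprints. With micrococcal nuclease, 3′UTR footprints endure high salt but disappear under heavier digestion, so 350 mM can give a larger share than 100 mM. Laboratories disagree on how general that is, and anyone comparing such footprints should check by titrating the enzyme on split lysate at both salts.

My aliquots, however, were in TRIzol before any nuclease was added. These are ordinary RNA-seq libraries, and their reads never depended on protection from the enzyme. There is no digestion to match, so a titration would tell me nothing about them.

I will go ahead as usual. I will check library quality and gene-body coverage, count both regions per gene, and test whether their ratio changes with starvation, with batch as a covariate. Then I will inspect the coverage of the strongest hits and report them as changes in 3′UTR coverage of the RNA.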